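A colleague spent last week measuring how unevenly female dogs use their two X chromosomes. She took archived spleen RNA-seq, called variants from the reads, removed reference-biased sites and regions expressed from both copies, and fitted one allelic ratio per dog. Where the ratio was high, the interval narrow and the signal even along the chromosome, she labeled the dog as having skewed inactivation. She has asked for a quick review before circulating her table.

Rerun the whole pipeline, from variant calling onward, on each dog's two autosomes closest in size to the X, and remove the dog if either estimate reaches 0.60. Change no thresholds. For each chromosome, use at least ten SNPs, fold the reference fractions as x = max(r, 1 − r), and find the μ between 0.5 and 1 that maximizes the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

Her existing checks cannot replace this, because a library with genome-wide imbalance can pass them all. An equal mixture of a heterozygote and a homozygote, for example, gives 0.75 at that site without any skew. Mixing is only one plausible explanation for such libraries.

She should plot the three estimates against one another and verify that typical autosomes sit at 0.50–0.60. Three raised values indicate a global effect. A single raised autosome still disqualifies the dog, since whatever affects it might affect the X.

Until then, her column should be headed "X-linked allelic imbalance." Only dogs passing on both autosomes should be assigned a cell fraction.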